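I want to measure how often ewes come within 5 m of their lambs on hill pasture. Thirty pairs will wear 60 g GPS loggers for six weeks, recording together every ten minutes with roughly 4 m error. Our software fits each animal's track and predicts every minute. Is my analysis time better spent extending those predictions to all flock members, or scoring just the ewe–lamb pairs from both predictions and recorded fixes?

What catches my eye is that closeness will be judged from paths fitted one at a time, at a distance hardly larger than the measurement error. Smoothing nudges each path without regard to its neighbour. For two things that are usually just inside a cutoff, such nudges offer many chances to fall outside it.

In wild pigs, interpolation reveals rare meetings but can reduce contact rates among group-mates, probably for that reason. For sheep this is only a suspicion, but a lamb at heel is just the sort of companion at risk. You could read a lowered rate as weak maternal attachment, while new links across the flock persuaded you that the method was working.

I would score the ewe–lamb pairs both ways. Reduce the predictions to ten-minute windows, counting a window once if any minute is close, since minute totals are larger merely through having more steps. Then compare daily rates for each pair, because erased contacts can outnumber added ones even under that rule. At the times when the fixes put a lamb within 5 m of its mother, see how far apart the fitted tracks put them, and repeat with a narrower and a wider threshold. If observed contacts disappear, report the raw rates alongside the interpolated ones.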